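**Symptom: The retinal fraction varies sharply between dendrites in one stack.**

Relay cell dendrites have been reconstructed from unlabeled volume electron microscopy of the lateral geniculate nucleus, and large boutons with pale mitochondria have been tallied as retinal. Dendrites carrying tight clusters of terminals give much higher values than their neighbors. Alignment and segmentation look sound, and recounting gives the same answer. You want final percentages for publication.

**Possible cause:** Dendrite types can truly differ, but high values may also include F2 boutons. These interneuron dendritic terminals occur in triads, overlap retinal boutons in size and sometimes have pale mitochondria. Recounting by appearance repeats the error.

**Remedy:** Reopen all pale and ambiguous boutons, whatever their volume. Above all, scan each complete membrane for an incoming synapse, and mark any bouton with both input and output as F2. Track the remainder into their parent processes. Exclude those joining a dendrite with presynaptic sites, retain those on axons with pale mitochondria throughout (R), and log undecidable ones (U).

Using all N boutons, including any without mitochondria, quote R/N to (R+U)/N for each dendrite type and branch order. The interval expresses only uncertainty in classification. State how many pale boutons were reassigned.

**Verification:** Supporting evidence is limited and laboratories disagree, so blindly rate known interneuron terminals to see whether they look pale in your preparation.

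**If screening is impractical:** Describe the count as putatively retinal and say that it may contain interneuron dendritic terminals.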